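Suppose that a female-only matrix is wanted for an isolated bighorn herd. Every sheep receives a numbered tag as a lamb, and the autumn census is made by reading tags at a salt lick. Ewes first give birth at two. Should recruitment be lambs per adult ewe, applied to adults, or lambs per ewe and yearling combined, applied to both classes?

Dividing by one of two similar age classes calls for asking how they were separated. When appearance is the only guide, some yearlings probably join the ewe count, depressing the ratio and hence projected growth. Pooling, with an allowance for yearling males, exists to get around that uncertainty. In this census, each tag gives a birth year, so a yearling cannot become a ewe by resembling one.

The first method is appropriate. Divide lambs by ewes aged two or more, halve the result, and apply it to the modelled adults at that census. For example, 50 ewes with 20 lambs would give 0.20 female lambs per adult, with no correction needed.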